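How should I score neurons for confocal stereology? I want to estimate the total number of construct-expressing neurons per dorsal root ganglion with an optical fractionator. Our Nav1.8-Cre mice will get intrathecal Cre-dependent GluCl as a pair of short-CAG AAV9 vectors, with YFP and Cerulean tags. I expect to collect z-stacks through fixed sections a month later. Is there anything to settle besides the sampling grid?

Compare anti-GFP staining with uninjected tissue first, and have RNAscope ready as the replacement. This pair yields functional channels but weak staining in sections, and unbiased sampling cannot correct uncertain positive calls.

Acquire matched stacks and plot neuronal intensities. Antibodies are adequate when positives stand apart, the rest overlap the uninjected cells, and small threshold changes hardly matter. Keep spare sections RNase-free for the eGFP probe. With that probe, a neuron qualifies above the mean plus two standard deviations of negative-control probe background. Confirm that either label penetrates your counting depth, and score injected Cre-negative mice for leak.

The reason for the faintness remains open. There may be little protein per neuron, possibly reflecting the short promoter and two-vector delivery. Alternatively, a thin membrane signal may be obscured by fixation and autofluorescence, and amplified immunostaining might then be enough. Your pilot cannot distinguish these, but you can use RNAscope in both cases.

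If the stained populations overlap, run the fractionator on the hybridised sections and report neurons containing tag mRNA.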